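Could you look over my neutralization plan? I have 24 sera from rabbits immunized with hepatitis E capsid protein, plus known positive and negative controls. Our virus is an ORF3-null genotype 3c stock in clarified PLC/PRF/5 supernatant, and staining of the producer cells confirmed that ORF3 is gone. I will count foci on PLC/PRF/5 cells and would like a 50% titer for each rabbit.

Most people would mix that supernatant straight into the sera, expecting virus without ORF3 to be naked. However, PLC/PRF/5 cells release this mutant at near wild-type RNA levels with a membrane still covering its capsid, so your best responders could look negative. Strip it as you would wild type.

Add one volume of 10% (w/v) sodium deoxycholate to nine volumes of supernatant, keeping a mock-treated aliquot. Incubate for 2 hours at 37°C. Spin in a 50 kDa polyethersulfone ultrafiltration unit at about 3,300 × g for 10 minutes and keep the retained virus. If identically processed virus-free medium harms your cells, add buffer exchanges.

Titrate the treated stock by focus formation, then test your control sera against both preparations. Dose-dependent neutralization that appears only after treatment indicates shielding, while infection scattered across every positive-serum dilution suggests leftover envelope.

For the rabbits, pilot about 100 focus-forming units with fourfold serum dilutions for 1 hour at 37°C. Report the reciprocal dilution that halves the count as anti-capsid activity, which does not establish protection.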